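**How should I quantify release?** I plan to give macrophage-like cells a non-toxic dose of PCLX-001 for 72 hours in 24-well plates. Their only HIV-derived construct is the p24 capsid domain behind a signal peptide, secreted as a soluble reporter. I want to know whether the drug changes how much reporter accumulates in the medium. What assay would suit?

**Best answer.** This sounds like a case where one signal could lump together two products and exaggerate the one of interest. With full-length Gag, a myristoylation inhibitor can raise supernatant p24 even though particles vanish, probably because soluble Gag is released. There you must measure the pellet separately.

That confusion requires two pools of antigen. Your construct lacks the membrane-binding matrix domain and the rest of the Gag budding machinery, so it makes no budded particles. The soluble protein is your entire target.

A standard p24 ELISA will do. Spin out cells and debris, assay duplicate dilutions within the standard curve, and compare treated wells with vehicle.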